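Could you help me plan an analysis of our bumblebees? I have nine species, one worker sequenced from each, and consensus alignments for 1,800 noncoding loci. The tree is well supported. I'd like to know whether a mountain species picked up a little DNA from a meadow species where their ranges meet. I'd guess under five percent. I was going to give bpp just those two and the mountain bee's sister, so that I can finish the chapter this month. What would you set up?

Keep that trio, but don't let it decide the chapter. At a few percent and one sequence per species, an apparently conclusive answer can depend on which bees you include and which other exchanges you allow. My plan changes both.

Today, time a pilot and queue all nine species on your fixed tree, as two random batches of 900 loci. These jobs may take days, and the batches will act as replicates.

Then work out where substantial gene flow has occurred in the rest of the group. Consider ancestral branches, and fit sister pairs explicitly, because triplet summary statistics won't reveal them. Allow each candidate to run either way, with `thetamodel = linked-msci` to prevent a population-size change at the event. Should its date pile up at a speciation time, test the neighbouring branch, followed by both positions at once.

As those jobs proceed, run your trio, some trios with another third bee, and sets of around five that bring in the participants in the substantial events. Run every five-species and nine-species set twice, once with those events and once without. Please protect the time for this. Matching trios, supportive summary tests and simulations of the trio model cannot replace it.

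Put a uniform prior on the introgression probability φ. For each direction, divide 0.01 by the fraction of posterior samples with φ below 0.01 to approximate the Bayes factor. Check it using 0.001 in both places. Values over 100 favour the event, values at or below 0.01 reject it, and anything between is inconclusive.

Your chapter should show φ, its interval and the Bayes factor for each species set, model and batch. Write that introgression occurred only if support holds throughout, nine-species runs included. If the answers differ, write that it is unresolved, without picking a winner. Then check how wide the two focal bees' θ (population size) intervals are, and consider phased data from more workers, chiefly mountain ones.

That extra sampling is not a proven cure, and we know little about how often verdicts flip. Your comparison will show whether yours does.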